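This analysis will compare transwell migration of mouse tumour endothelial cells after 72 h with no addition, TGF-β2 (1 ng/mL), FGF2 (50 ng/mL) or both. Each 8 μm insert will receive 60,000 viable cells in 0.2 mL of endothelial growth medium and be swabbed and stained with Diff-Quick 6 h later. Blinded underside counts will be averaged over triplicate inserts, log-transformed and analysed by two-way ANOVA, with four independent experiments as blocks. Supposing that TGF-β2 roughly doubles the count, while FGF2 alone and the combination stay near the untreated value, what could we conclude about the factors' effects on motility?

Let's put numbers on what else could double an underside count. Growth differences over the 72 hours are reset when we load 60,000 viable cells, so only division within the insert matters. With a doubling time of roughly 24 hours, six hours adds about 19%. Even if one group stopped dividing entirely, we would get a 1.2-fold difference against the twofold we need. TGF-β also tends to slow endothelial growth, so proliferation doesn't explain it.

Could the assay saturate or lose its treatment effect? Assuming a 24-well insert, we have roughly 0.3 square centimetres and 30,000 pores. The top is crowded, but equally so in every group, and pores can be reused. A ceiling might compress the TGF-β2 result, but cannot hold the combination at half a count that the same filters demonstrably reach. Meanwhile, a phenotype built over three days should largely outlast a six-hour assay.

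So we can conclude that TGF-β2 pretreatment roughly doubles transwell migration, that added FGF2 alone has little effect in this medium, and that FGF2 largely prevents the TGF-β2 increase. We support that last claim with the interaction term on the log scale, which should correspond to a ratio of fold changes near 0.5, together with the direct comparison of the combination against TGF-β2 alone. Motility here includes attaching and squeezing through pores, and because the factors were given together, we have shown prevention rather than reversal.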